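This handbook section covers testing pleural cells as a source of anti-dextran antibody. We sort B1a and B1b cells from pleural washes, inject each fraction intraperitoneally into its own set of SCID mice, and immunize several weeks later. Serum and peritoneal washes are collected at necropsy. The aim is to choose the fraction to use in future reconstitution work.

1. Count both subsets in every recipient, multiplying live wash cells by each subset's fraction of live cells. Mice given B1a cells can end up carrying B1b cells too.
2. Plot each animal's anti-dextran IgM against each count separately. Group averages, even normalized to total B cells, can credit B1a cells with B1b output.
3. Inspect trends within groups, because group differences alone can create correlations.
4. Confirm whether your recipients actually became mixed before discarding the group comparison. The limited evidence concerns peritoneal donor cells, and laboratories report differing outcomes.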